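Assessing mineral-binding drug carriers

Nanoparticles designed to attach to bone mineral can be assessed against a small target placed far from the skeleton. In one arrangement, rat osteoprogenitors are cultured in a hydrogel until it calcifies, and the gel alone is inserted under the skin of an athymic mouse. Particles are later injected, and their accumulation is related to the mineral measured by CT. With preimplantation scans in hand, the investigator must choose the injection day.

Inject and complete measurements within three weeks of implantation. Allowing the target to mature seems sensible, but without an osteoinductive factor its mineral can resorb, leaving little from about week 5. Poor accumulation would then be wrongly blamed on the particles. For longer experiments, add BMP-2 at implantation. This timing comes from sparse evidence with human cells, so check it in pilot animals by calibrated weekly CT through week 5. Track mineralized volume times mean density relative to baseline, and finish before it declines substantially.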